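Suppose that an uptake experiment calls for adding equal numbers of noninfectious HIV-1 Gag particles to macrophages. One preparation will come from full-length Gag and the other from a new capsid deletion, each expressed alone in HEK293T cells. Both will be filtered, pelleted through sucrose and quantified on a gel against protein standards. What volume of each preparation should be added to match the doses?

The usual calculation divides the Gag in the pellet by the Gag in one particle, and its flaw is the assumption that the mutant's Gag is in particles at all.

Consider what reaches the tube. Let M be the mass of Gag in the band, P the mass in normal particles, and X the mass in anything else that passes the filter and sediments. Then

M = P + X.

If each particle holds n molecules of mass m, the particle count is

N = (M − X) / (n × m).

The gel supplies only M, so a strong band cannot even establish that P exceeds zero. This matters in practice. Gag lacking the capsid N-terminal domain gives a Coomassie-visible band in this system, while its producer cells show dense membrane patches and no recognizable particles. Membrane fragments bearing aggregated Gag are one unproven candidate for the carrier. If the new deletion behaves similarly, an apparent difference in uptake could come from comparing spheres with unidentified material.

We therefore need an observation of shape before doing any arithmetic.

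1. Transfect the mutant, full-length Gag and empty vector together.
2. Harvest the medium at 48 hours, and fix the producing cells in 2.5% glutaraldehyde.
3. View 60–80 nm sections by electron microscopy at 50,000×.
4. Confirm that full-length Gag makes spheres of about 100 nm, and repeat the transfection if it fails to.
5. Search the mutant sections for spherical buds and free particles.

The images do not measure X, but they show whether treating the mutant as a particle former is justified. If there are only patches, describe the sample as pelletable Gag from abnormal assembly and assign it no particle dose. Any claim that it contains no particles also requires images of both pellets, resuspended without detergent.

If the mutant makes normal spheres of the control's size, match the doses approximately by moles of Gag, using volume = desired moles / molar concentration.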